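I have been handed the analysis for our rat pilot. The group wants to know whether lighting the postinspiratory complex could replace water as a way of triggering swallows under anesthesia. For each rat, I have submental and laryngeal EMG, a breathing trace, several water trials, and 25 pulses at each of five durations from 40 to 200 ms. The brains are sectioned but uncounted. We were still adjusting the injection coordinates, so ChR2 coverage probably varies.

Most people would start by counting trials where both channels fire, assuming that a poor injection just yields fewer of them. But in mice, sparse, uneven expression can drive both muscle groups without producing a swallow. The larynx peaks first, and the activity lasts only while the light is on. If rats do this too, our worst injections could look like successes. I need to score timing.

1. I will establish each rat's normal sequence from its water trials. If it did not swallow water, anesthesia may have been too deep.

2. I will mark each pulse's respiratory phase. Swallows are likeliest in inspiration and early postinspiration, so failures late in expiration tell me little.

3. I will subtract submental peak time from laryngeal peak time. This lag is normally positive.

4. I will check whether bursts outlast the short pulses, then regress burst length on pulse length for each rat and pattern.

5. I will use four labels. A swallow has a positive lag, outlasts short pulses, and has a nearly flat slope. An atypical mixed response has clear bursts on both channels, a negative lag, and a rising slope. Laryngeal activation follows the pulse but is mainly laryngeal. The last label is no response. Merging the middle two would hide the abnormality, though laryngeal activation can include some submental activity, so I will flag doubtful trials.

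6. I will confirm that these rules accept water swallows, without demanding equal size. Real light-evoked swallows may be about a third shorter, with half the submental amplitude.

7. I will count labeled neurons per side on coded slides, compare response type with total and imbalance, and report atypical rats separately.

The mouse evidence is slim, and I cannot assume it transfers. If reversal appears, comparing unilateral with bilateral light in well-labeled rats would help explain it.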